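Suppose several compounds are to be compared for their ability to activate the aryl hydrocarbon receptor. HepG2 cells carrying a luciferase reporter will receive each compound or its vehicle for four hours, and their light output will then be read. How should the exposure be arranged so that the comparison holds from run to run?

Most people would dose in DMEM with 10% FBS and divide by vehicle. With baseline B and added signal S, that gives 1 + S/B, so the answer depends on B.

In one such line at least, even dark-kept serum-free DMEM puts B around 200–300 times its PBS value. FBS removes anywhere from a third to almost all of that, so identical S can yield very different ratios.

Calcium- and magnesium-free PBS or undiluted adult human serum lowers B. However, the fluid also changes S, sometimes reversing rankings. Therefore, expose in one, repeat in the other, and accept the order that CYP1A1 mRNA also supports.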